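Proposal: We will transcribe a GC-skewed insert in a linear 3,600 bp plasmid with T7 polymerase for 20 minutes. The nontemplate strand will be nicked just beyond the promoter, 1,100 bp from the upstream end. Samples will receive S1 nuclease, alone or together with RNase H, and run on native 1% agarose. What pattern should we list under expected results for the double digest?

Review: The double digest removes the molecule that pushed a strand aside, and that strand has a loose end. A displaced partner that is free to move can settle into another arrangement. Taking away its competitor then leaves a vacancy, which may be slow to fill.

Here the competitor is RNA, and the displaced partner is the nicked nontemplate strand. While the RNA stays, it protects the template from S1. If you predict less cutting with RNase H, as you would for intact DNA, you will have the direction wrong and may discard a good experiment.

In R-loops that start at a nick, the displaced strand often peels away and pairs with itself, probably through ordinary hairpins. RNase H then uncovers roughly 100–200 nucleotides of single-stranded template, where S1 breaks the molecule. Please predict increased cleavage, with a sharp 1,100 bp fragment ending at the nick and a downstream smear around 2,300–2,400 bp. Much of the DNA should stay full length. Use an S1 dose that barely cuts nicked, untranscribed DNA, add an unnicked control, and state that the products should be strong only when nicking, transcription and both enzymes are combined.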